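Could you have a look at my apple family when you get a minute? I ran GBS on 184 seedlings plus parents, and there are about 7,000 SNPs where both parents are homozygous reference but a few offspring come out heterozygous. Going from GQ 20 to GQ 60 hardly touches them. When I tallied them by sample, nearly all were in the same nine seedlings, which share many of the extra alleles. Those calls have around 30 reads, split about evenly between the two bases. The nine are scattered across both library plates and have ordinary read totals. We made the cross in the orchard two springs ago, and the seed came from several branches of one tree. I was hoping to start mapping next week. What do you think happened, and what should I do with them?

Those nine seedlings almost certainly have a different father, through stray pollen in the orchard or in your pollen supply. Balanced calls at 30 reads are real heterozygotes, which is why GQ filtering leaves them alone, and the shared alleles suggest one donor or a few related ones.

Less likely are stray seeds from another family, or DNA contamination. Contamination fits poorly because it usually gives uneven allele ratios and often follows plate position.

You can settle this in an afternoon with your existing data:

1. Test each parent separately. At well-covered SNPs, count how often a seedling and parent are opposite homozygotes, using the other 175 as your baseline. Stray pollen gives a normal rate against the mother and a much higher one against the intended father. Mismatches with both indicate a seed or label mix-up.

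2. Plot allele balance across all heterozygous sites in each of the nine. A single peak near 0.5 supports a clean diploid sample. Extract fresh DNA from any with skewed ratios if you want to recover them.

3. Estimate relatedness among the nine with KING or PLINK to see whether they form one full-sib group. If you kept branch records, check whether they came from the same branch, which would suggest a failed bag or flowers that opened early.

If anything remains ambiguous, run six to eight microsatellites on fresh leaves. Adding nearby cultivars and crab apple pollinizers may also identify the donor.

Then remove the nine and redo your site filters and segregation tests. Deleting only the 7,000 SNPs would leave their wrong paternal alleles at your real markers, creating false crossovers and lengthening the map. Nearly all 7,000 should become monomorphic, and you can drop the remainder.

Losing about 5% is unremarkable for an orchard cross, and 175 seedlings will give you practically the same resolution, so go ahead next week. Retag the nine trees now so they stay out of later QTL analyses.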